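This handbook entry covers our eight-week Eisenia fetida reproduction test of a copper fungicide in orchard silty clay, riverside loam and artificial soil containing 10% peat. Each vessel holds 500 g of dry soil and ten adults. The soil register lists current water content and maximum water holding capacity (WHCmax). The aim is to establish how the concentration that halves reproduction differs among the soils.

1. Give every soil the suction of artificial soil at 55% of WHCmax, about pF 1.6 (−40 hPa). Natural soils may need 65–80%. The customary 40–60% can leave fine soil near −1,600 hPa, dry enough to suppress breeding.

2. Pack triplicates as for testing, because packing changes pores, and record dry bulk density. Saturate them, then measure equilibrium water contents from pF 0 to at least 2.5 using a suction table and pressure plate.

3. To interpolate, fit θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n). Here θ is volumetric content, h is suction, θr and θs are residual and saturated contents, and α and n describe shape.

4. Convert the target θ for weighing: w = θ × water density/dry bulk density. Each vessel needs 500 × (w − existing gravimetric content) grams, including dosing solution.

5. Mix in the fungicide before watering individual vessels, because wet mixing compacts soil.

6. Check worm-free vessels after two days, keeping water content within 10% of target. Compare control reproduction too, because pF 1.6 is not a proven optimum.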